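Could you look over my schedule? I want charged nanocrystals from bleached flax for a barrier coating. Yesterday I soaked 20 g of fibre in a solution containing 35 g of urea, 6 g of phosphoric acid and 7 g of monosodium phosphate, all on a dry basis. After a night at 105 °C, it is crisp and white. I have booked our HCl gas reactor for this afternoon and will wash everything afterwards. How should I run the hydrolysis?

Postpone your booking. Despite its appearance, your flax probably holds enough urea or urea breakdown products to blacken almost instantly in room-temperature HCl gas, and washing cannot reverse that.

Continue heating at 105 °C with ventilation, allowing two to three days altogether. Weigh periodically and stop when the mass nearly levels off, a little above 33 g (68 g of solids minus 35 g of urea). Blend the fibre and let it regain ambient moisture. The safe residue level is unknown, so gas a pinch first. If it blackens, heat the rest longer.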